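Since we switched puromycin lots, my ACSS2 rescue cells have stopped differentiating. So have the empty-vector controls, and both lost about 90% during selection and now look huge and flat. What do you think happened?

Your cells have most likely become senescent after overly harsh selection. Huge, flat cells that won't differentiate are typical of that, and the empty-vector result clears ACSS2. The new lot is probably more potent or the stock more concentrated, leaving a few stressed survivors to use up their divisions refilling the dish. Check the label and dilution first, since a 10 mg/mL stock used as 1 mg/mL would do it.

The other real possibility is poor transduction, especially if the virus prep also changed or was thawed repeatedly. If only 10% were infected, normal selection would give the same loss and leave the survivors too sparse. Late-passage starting cells would make either problem worse.

To tell these apart, run a kill curve with the new lot at 0, 0.25, 0.5, 1, 2 and 4 µg/mL on untransduced cells, alongside the old lot if any remains. Include an established resistant line if you have one. Killing at much lower doses than before implicates the puromycin. If the curve is unchanged, titer the virus or check its reporter before selection. Also differentiate some unselected parental cells, because failure there points to the cell stock or medium.

I wouldn't try to recover these cultures, since anything that grows out will be unrepresentative. Low EdU incorporation plus senescence-associated beta-galactosidase staining would confirm the diagnosis if you need that.

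Thaw an early passage, transduce so that at least half the cells are infected, and wait 48 to 72 hours before selecting. Use the lowest dose that kills untransduced cells in about three days, and stop once that control well is dead. Replate sparse survivors into a smaller well, then give them a few days without drug before differentiating at your usual density.

If even gentle selection spoils differentiation, sort on a fluorescent marker, or skip selection when transduction exceeds about 80%. Once a lot works, freeze single-use aliquots and repeat the kill curve whenever you replace it.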